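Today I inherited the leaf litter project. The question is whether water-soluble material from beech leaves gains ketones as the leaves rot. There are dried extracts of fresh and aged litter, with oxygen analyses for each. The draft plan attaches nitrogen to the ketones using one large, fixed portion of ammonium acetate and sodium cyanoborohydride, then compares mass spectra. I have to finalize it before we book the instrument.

That fixed portion worries me. It assumes that labeling levels off, whereas too much reagent can cut the nitrogen-containing signal by about half. I could mistake a dosing difference for an effect of decay. This behavior is unexplained and has thin support beyond river material, so I need to check both extracts.

I will multiply each sample's milligrams by its oxygen fraction and divide by 16 to get millimoles of oxygen. Against that, I will set up 2/0.4, 10/2 and 50/10 equivalents of acetate and cyanoborohydride, with replicate reagent-free vials. Each gets 2 mg in 1 mL of dry methanol under argon, with the hydride added after 30 minutes.

After 48 hours I will evaporate, acidify to pH 2 in the hood because of hydrogen cyanide, and extract. The right dose maximizes both nitrogen-containing signal and extracted nitrogen. If I need more conversion, I will allow a week and accept some extra carbon loss. My counts of 1.0316 Da shifts above control levels will be lower bounds that include any aldehydes.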